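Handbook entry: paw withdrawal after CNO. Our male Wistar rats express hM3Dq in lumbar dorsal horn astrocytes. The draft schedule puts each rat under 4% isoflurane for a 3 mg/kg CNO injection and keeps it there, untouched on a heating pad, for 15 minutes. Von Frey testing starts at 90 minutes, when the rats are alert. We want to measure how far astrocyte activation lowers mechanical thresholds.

1. Drop the isoflurane and inject habituated rats intraperitoneally while awake. Early touch and movement appear to make astrocyte activation strengthen nociceptive synapses, which otherwise weaken.
2. Release each rat immediately and record activity for 15 minutes, because this input needs to be comparable across animals.
3. If anesthesia stays, expect thresholds near baseline, even days later. Being alert at testing does not restore the effect.
4. Accompany anesthetized rats with an awake-dosed group. Direct drug effects of isoflurane have not been excluded, and this comparison reveals a lost response whichever cause applies.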